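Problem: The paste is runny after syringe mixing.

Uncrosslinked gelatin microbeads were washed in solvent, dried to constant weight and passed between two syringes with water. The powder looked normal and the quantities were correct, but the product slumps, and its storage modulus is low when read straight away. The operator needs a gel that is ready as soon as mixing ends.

Let the beads stand in water for 60 minutes before mixing, especially if they were dried under vacuum. High vacuum can slow wetting even at room temperature, so much of the shearing probably ends before the surfaces can stick. Weighing cannot reveal this fault.

To confirm the cause, prepare three rested and three unrested portions, each with 400 mg of powder and 1.6 mL of water. Give each 100 cycles at one per second and 25 °C, then read the modulus immediately. Match bead size and trapped air, since either can shift stiffness severalfold. If standing restores the gel, hydration was limiting, and that batch should always get the wait.

For gelation without waiting, change how you dry the next batch. Leave a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and roughly 25% relative humidity. Seal it once its weight is steady, with no final pump-down. A 20 µL water drop should sink in within about a second. This advice rests on a single porcine type A gelatin, so run these checks on yours.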